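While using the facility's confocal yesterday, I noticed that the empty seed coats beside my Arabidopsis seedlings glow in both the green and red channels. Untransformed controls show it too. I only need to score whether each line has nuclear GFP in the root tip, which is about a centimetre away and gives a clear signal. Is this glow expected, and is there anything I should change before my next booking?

Yes, that glow is expected, and you don't need to change anything. Arabidopsis seed coats contain phenolic material, including oxidised tannins and suberin, that fluoresces over a broad range of wavelengths and so appears in both channels. Seeing it in your untransformed controls confirms that it is autofluorescence. A seed coat a centimetre away is well outside the field when you image the root tip, so it won't affect your scoring.

For the next booking, reload yesterday's settings from a saved image and carry on. A few habits make the scoring quick and reliable:

- Take one image of an untransformed root tip at the same laser power and gain, so that you have a reference for any faint lines.
- Call a seedling positive when it has distinct green nuclei that are absent from that control. If a stray piece of coat drifts into view, its shape and matching red signal will give it away.
- Look at about ten seedlings before calling a line negative if it may still be segregating, since some will lack the transgene.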